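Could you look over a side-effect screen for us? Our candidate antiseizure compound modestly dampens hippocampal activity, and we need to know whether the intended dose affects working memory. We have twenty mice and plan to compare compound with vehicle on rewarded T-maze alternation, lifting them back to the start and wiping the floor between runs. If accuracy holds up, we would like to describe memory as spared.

Good alternation scores can come from remembering a location or from recognizing the physical arm just visited. A mildly impaired mouse can lean on seams and scuffs that survive wiping, so your screen could be falsely reassuring.

Build in a rotated condition now. Use a symmetrical cross maze on a turntable, surrounded by landmarks, with the start always south and north always closed. Between sample and choice, remove the mouse and turn the maze 90° or 180°, clockwise or counterclockwise, on a balanced, unpredictable schedule. If it sampled east, reward west, whichever arm now lies there.

After ordinary training, give at least four undosed sessions of this version. Then counterbalance compound and vehicle across both tasks, keeping handling identical and the delay around 10 seconds. Compare running times too, since sedation could affect choices.

Estimate the drug effect in each task and test drug by task before calling anything specific to rotation. Use Bayes factors before writing "spared." I am extrapolating from circuit inhibition in rats, so confirm that your vehicle-treated mice perform well above 50% with rotation.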